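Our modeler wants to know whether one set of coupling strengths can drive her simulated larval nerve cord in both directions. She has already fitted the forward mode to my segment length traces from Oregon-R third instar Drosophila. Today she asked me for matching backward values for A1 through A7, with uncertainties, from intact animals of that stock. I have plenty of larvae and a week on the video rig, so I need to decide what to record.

I should tie a filament of dental floss around each larva's thorax and keep it there throughout the recording. Her fit needs phases estimated over repeated cycles, and constriction brings on 3–10 backward waves at a stretch. Simply filming for longer would mostly give me ones and twos, and prodding supplies only a momentary stimulus.

The handling is not well documented, so the first day is for trying out this sequence.

1. I will separate one filament from multistrand floss and make a loose overhand loop.
2. Under the microscope, I will pass it over the head of a rinsed, blotted larva, stopping short of the first abdominal denticle band.
3. I will tighten it to an indentation, without cutting, and trim the ends. Slipping or a lack of reversals calls for slightly more tension. If peristalsis stops, I will tie a fresh animal more loosely.
4. The larva goes onto a thin coat of 0.8% agarose, with the dish inverted. After 30 seconds, I will record for 1–2 minutes at 30 frames per second.
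5. I will accept only straight bouts of three or more waves, watching for lopsided contractions.
6. Distances between denticle bands give me the lengths of A1–A7. I will find A7's dominant frequency f and compute each segment's multitaper coherence with A7 there.
7. Where coherence is significant, delay equals unwrapped phase in degrees divided by 360f. Regressing delay on segment number gives the intersegmental delay as the slope's magnitude.

I expect a period, 1/f, of around two seconds and a lag near a tenth of a cycle per segment. She will get values for each animal so that she can see the spread.

Abdominal phases under constriction appear similar to those of the isolated nervous system, though the evidence is slim. I will label the data as constriction-induced and tell her not to use them for thoracic motion, reversal frequency, or spontaneous speed.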